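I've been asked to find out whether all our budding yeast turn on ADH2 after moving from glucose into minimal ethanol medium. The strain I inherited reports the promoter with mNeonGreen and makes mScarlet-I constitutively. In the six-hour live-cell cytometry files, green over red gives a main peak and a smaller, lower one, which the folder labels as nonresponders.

Those cells might be responding perfectly well. This shift strongly acidifies a subset of yeast, dimming mNeonGreen but sparing mScarlet-I, however alike their listed pKa values look. That alone could create the lower peak. Reversing the colors would just make acidic cells read too high.

I'll make mScarlet-I the ADH2 readout, verify induction, gate unbudded singlets, and divide red height by forward-scatter height. Constitutive versions of each color will undergo the same transfer. If green splits while red/scatter stays unimodal, the old peak is no evidence of nonresponders.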